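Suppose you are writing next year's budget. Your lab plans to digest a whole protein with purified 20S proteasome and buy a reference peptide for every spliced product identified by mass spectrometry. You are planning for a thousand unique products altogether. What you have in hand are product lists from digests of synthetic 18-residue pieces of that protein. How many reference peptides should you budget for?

You may want to multiply a thousand by your current spliced share, then add some because a protein allows more pairings. You would probably overspend badly. The share tends to drop with length, since a chain gains interior while keeping just two ends.

So go back to your lists and clean them. Subtract the enzyme-free background, then look for faulty chains in the undigested peptides. Once cut, those can pass for splices that your control never shows. Discard products sharing their junctions, and check key products against a separately synthesized substrate.

Now make two piles. Anything containing a substrate's first or last residue, in either splice partner, goes in one, and you can expect about half to be spliced. Everything else goes in the internal pile, where roughly 13% is typical.

Which pile resembles a protein? The internal one does, so multiply its spliced fraction by a thousand. At 13%, you budget for 130 standards. That extrapolation is approximate and depends on your search pipeline, so run a pilot protein digest before ordering.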